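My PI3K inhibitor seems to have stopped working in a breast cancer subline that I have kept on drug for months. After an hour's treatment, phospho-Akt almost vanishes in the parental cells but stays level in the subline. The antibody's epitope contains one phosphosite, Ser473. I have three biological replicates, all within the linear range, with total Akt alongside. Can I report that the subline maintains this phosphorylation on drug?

Yes, report it from your Westerns. Divide phospho-Akt by total Akt in each lane, calculate treated/vehicle for each replicate, and compare the lines using log ratios with confidence intervals. A level band can conceal a response when an antibody pools singly and doubly phosphorylated forms of neighbouring sites, which then need separating by mass. Your antibody reads Ser473 alone, so losing that phosphate means losing the signal. The parental cells show that the inhibitor is active, and the subline's steady band supports maintained phosphorylation at this dose and time.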